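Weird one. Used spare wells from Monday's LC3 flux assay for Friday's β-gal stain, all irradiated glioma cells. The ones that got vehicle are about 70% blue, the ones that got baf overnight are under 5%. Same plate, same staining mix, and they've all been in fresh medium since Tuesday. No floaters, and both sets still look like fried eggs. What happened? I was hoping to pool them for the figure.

It's almost certainly a hangover from the baf, so don't pool them. It disrupts lysosomes, and an overnight pulse can suppress β-gal staining for a week or more after washout. With the same morphology and no floaters, they're probably still senescent and have just lost the marker.

Use the vehicle wells for the figure, labeled as such, and either show the baf wells separately or state why you excluded them. If you need more replicates, irradiate a fresh plate that never sees baf.

To confirm this in your glioma cells, give any live spares a 24-hour EdU pulse and stain for lamin B1, expecting both to be low in both groups. Don't take bright LysoTracker as recovery, since it can rebound while β-gal staining is still absent. Next time, 2 to 4 hours of baf is usually enough for flux, but still keep separate wells for β-gal.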